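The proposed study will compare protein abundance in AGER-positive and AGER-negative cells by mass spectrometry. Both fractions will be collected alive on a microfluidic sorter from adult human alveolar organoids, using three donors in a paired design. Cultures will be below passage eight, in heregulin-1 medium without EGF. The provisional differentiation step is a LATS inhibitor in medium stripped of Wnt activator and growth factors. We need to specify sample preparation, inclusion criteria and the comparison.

**Preparation.** Each donor's organoids will have 10 days of expansion and then 7 days of inhibitor in unchanged, complete medium. This yields growing organoids with both AGER-positive and SFTPC-positive cells. The provisional step yields small, vacuolated ones, a poor starting point for an assay that needs many intact cells.

**Recovery.** Treated organoids are compact in both media and can take far longer than the normal 2–4 minutes to disperse. We will pipette and examine them at 4-minute intervals, stopping when most cells are single or at 30 minutes.

**Pilot.** For every donor, we will log digestion time, viability and live AGER-positive cells per dome. Intact domes stained for AGER will indicate whether the suspension underrepresents those cells. Several stripped-medium domes will run alongside to establish which medium delivers more.

**Comparison.** Fractions will be compared within donors. Since most recovered cells are transitional, differences will be attributed to AGER-positive organoid cells, without equating them with mature type 1 cells.

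**Inclusion.** A donor will enter the study only when its measured yield meets the instrument's input requirement.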